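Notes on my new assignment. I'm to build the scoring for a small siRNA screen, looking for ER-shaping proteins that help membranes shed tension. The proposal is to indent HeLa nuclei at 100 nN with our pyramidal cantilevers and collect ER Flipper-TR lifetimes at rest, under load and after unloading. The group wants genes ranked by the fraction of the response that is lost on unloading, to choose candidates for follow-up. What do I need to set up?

The ranking depends on what that fraction means. I would be computing (loaded − unloaded)/(loaded − resting), which assumes that unloading starts recovery. But in HeLa at this force, lifetime goes higher just after a pyramid withdraws, in the ER, envelope and contact site alike. Scores would come out negative, and a knockdown that merely enlarged the jump would look like one that blocks recovery. Perhaps pulling out stresses the cell a second time, but that is unproven, and I don't need it to make the choice.

So I need a pilot before committing to a probe.

First, I'll fix one hold time and one retraction speed. I can't assume the jump is the same at every speed, so these must be the screen's own settings.

Second, I'll image at rest, repeatedly under load and straight after withdrawal, using 18-second acquisitions. I'll add later frames because the jump's duration isn't established. That also stops me from simply picking a supposedly safe delay.

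Third, I'll fit a two-exponential reconvolution, fix the short component within each image and take the long one, keeping the three regions apart.

Fourth comes the deciding calculation. For every cell and region, I'll take the first lifetime after withdrawal minus the last in contact, and set that against the scatter and slope during the hold. If the hold is already sloping upwards, I'll add cells that stay indented for the same total time.

Sharpened cylinders avoid the jump, and a 1 µm aperture with a 50° bevel works. I must tell the group that they give a smaller ER response, deform nuclei more and puncture at lower force, so we couldn't presume intact membranes.

If our pilot stays level or falls, the pyramids can stay. If it steps up beyond scatter and slope, as I expect, I'll run the screen with cylinders and rank the genes on those data.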